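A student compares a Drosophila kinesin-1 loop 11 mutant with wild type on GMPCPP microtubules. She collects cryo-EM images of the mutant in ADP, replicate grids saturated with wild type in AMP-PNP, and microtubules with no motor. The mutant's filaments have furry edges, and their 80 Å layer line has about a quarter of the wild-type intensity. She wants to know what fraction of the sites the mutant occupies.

**1. Can she conclude that half the sites are filled?**

No. Intensity follows occupancy squared, but it also falls when heads stray from their lattice positions. Complete decoration with roughly 15 Å of axial wobble would look equally weak, and furry edges suggest such disorder. ADP settles nothing, because mutations can uncouple affinity from nucleotide state.

**2. What should she measure?**

She needs the total motor density outside the wall. She should sum aligned segments without sorting by decoration, match defocus and protofilament number, average lengthwise, and scale to tubulin. Integrating a band that includes blurred heads gives M, and coverage is C = (M − M_bare)/(M_saturated − M_bare).

**3. What would it mean if C matched the saturated grids?**

The mutant would be well bound but poorly ordered, so it would pass for coverage while probably giving a blurry map. Because C remains a provisional measure, she should verify binding by co-sedimentation in the same ADP buffer, spinning a motor-only sample alongside.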